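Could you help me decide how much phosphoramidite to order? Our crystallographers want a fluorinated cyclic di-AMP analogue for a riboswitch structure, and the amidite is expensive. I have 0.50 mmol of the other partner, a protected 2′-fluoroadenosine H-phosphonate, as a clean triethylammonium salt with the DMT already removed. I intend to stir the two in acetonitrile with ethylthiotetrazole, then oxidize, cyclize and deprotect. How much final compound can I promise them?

Budget 0.65 mmol of amidite, but promise nothing until a small portion has gone through the route. Your yield depends first on getting that salt dissolved. It may be barely soluble in acetonitrile, and ethylthiotetrazole cannot remedy that. Keep the acid and pyridine treatment despite the missing DMT, provided your protecting groups tolerate it.

Scale these full-batch amounts to each portion. Stir the salt for 10 minutes with 6 mL dichloromethane, 90 µL water and 6 mL of 6% dichloroacetic acid in dichloromethane. Add 0.73 mL pyridine, concentrate, and co-evaporate three times from dry acetonitrile. Leave the residue unwashed and unpurified, because its pyridinium dichloroacetate probably activates the amidite.

Confirm that it dissolves in 1.25 mL dry acetonitrile, then add the amidite solution to reach 5 mL, omitting ethylthiotetrazole. Allow 10 minutes at room temperature, oxidize with 1.5 mmol tert-butyl hydroperoxide for 30 minutes, and finish as usual.

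Provisionally expect to lose roughly four fifths through deprotection. That estimate is thinly supported, so base your promise on your pilot's yield.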